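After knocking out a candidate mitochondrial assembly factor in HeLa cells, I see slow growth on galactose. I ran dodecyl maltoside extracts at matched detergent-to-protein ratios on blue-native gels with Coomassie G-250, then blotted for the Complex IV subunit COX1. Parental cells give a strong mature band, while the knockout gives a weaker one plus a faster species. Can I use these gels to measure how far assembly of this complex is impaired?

Yes, stay with blue-native PAGE. Coomassie is a concern when the target is ATP synthase, because it can detach F1 from Fo and mimic an assembly intermediate. That measurement calls for high-resolution clear-native gels. You are blotting Complex IV, for which blue-native separation remains suitable.

Run independent cultures of the parent and knockout side by side, together with a line in which you have restored the gene. Keep your detergent ratio matched, load equal protein, and choose exposures that do not saturate. A Complex II blot can serve as a loading reference if the knockout leaves it unchanged.

For each lane, divide the COX1 signal in mature Complex IV, including any in larger assemblies, by total COX1 signal. Also report mature complex relative to the loading reference, since unassembled subunits may be degraded. Both figures are semi-quantitative.

Probe for another subunit, such as COX2, to help identify the faster species. If restoring the gene removes that species and brings back the mature band, you have good support for an assembly defect.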